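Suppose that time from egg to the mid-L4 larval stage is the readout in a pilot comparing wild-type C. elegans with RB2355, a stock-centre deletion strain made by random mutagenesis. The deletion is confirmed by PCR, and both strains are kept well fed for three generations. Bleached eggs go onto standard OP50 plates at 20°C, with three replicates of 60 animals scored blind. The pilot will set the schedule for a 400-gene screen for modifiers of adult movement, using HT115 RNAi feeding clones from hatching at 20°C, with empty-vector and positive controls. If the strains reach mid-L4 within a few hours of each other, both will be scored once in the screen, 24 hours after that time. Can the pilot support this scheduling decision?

The pilot must establish whether the two strains will be at comparable adult ages when scored together in the screen. This requires both a reliable timing comparison and one that carries over to the screening conditions.

The comparison itself is well constructed. Three well-fed generations limit carry-over from starvation, bleaching gives both strains a similar starting point, and blind scoring of three replicates of 60 animals should reveal a delay of more than a few hours. Mid-L4 is also late enough to capture most of development, so a modest difference in rate would add little over the following 24 hours.

PCR confirms the deletion but does not exclude other mutations left by random mutagenesis. That matters when attributing a phenotype to the deleted gene, but scheduling requires only the timing of the strain as it stands, whatever the cause.

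The conditions, however, change between experiments. The pilot uses OP50, an E. coli B derivative, whereas the screen uses HT115, a K-12 derivative, normally on plates containing IPTG and antibiotic. These bacteria differ nutritionally, including in the vitamin B12 they supply, and can alter developmental rate. If both strains responded equally, they would remain matched. Nothing stated ensures this, because either the deletion or a background mutation could make RB2355 respond differently to diet.

The strains could therefore reach mid-L4 together on OP50 and still diverge on HT115. Since movement changes with stage and adult age, a single scoring time would then mix age effects with genetic effects. The screen's empty-vector controls might expose the delay, but only after the schedule was committed, and normalising to them would not correct RNAi effects that depend on age. Such a delay is an unmeasured risk, but testing for it requires only a change of plates.

The OP50 pilot cannot support the decision as designed. It should be run with the same replication and scoring on HT115 carrying empty vector, using the screen's RNAi plates, and the single scoring time adopted if the strains match there.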